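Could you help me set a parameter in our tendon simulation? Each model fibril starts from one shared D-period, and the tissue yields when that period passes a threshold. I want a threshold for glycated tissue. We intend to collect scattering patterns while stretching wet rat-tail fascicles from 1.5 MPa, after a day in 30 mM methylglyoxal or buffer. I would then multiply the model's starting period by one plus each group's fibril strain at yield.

The shared starting period is the weak point. A day in 30 mM methylglyoxal shortens the period of rat-tail fibrils at your pre-stress by nearly 2 nm. Applying their strain to an untreated baseline would put the threshold about 2 nm too high, when controls extend only 2–3 nm in total before yield.

I would build the inputs this way.

1. Read D₀ from the first pattern of every run, and compare the groups at equal pre-stress and hydration.
2. Locate tissue yield with a 0.2% strain offset, and take the absolute period there as your first candidate for the threshold.
3. Calculate Δextension = ΔD_yield − ΔD₀, where Δ is treated minus control. Tabulate both terms with strain and stress.

Don't force the two thresholds to coincide. The extra strain in treated fibrils may largely be recovery of the shortening, but that is unproven, and the shorter period could be a real new rest length. Give each simulated group its own measured starting period, yield period and yield stress.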